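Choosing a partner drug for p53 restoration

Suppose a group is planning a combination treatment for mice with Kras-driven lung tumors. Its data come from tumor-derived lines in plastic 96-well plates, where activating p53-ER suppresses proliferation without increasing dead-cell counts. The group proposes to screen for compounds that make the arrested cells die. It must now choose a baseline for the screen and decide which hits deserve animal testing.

The screen assumes that p53 alone does not kill, and that assumption needs testing first. Such lines can survive restoration on plastic yet undergo apoptosis alongside arrest in a matrix, as tumors can. A monolayer hit might therefore supply killing that p53 would already achieve in the mouse.

Establish the baseline in 3D, running matched monolayers for reference. Grow several independent lines for two days in gels of three parts Matrigel to two parts medium. Then supply 100 nM 4-hydroxytamoxifen or vehicle daily for three days, including fusion-negative controls. Image unextracted gels with calcein AM and ethidium homodimer, and compute dead / (live + dead) through their depth. Use companion wells for cleaved caspase-3 and EdU.

If both death measures increase over vehicle, beyond the interiors of large colonies, p53 already induces apoptosis. Candidates should then be ranked by the killing they add to restoration alone in 3D.

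This bias has narrow support, no established general size, and inconsistent confirmation elsewhere. Check the baseline with TUNEL and Ki67 in tumors, recording grade because responses may be concentrated in high-grade lesions.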